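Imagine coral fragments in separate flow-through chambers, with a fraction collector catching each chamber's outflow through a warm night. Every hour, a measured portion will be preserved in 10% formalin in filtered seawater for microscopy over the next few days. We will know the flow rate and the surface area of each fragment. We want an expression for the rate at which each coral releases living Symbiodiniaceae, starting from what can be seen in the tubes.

Symbiodiniaceae fixed in 10% formalin still respond to trypan blue according to their earlier condition: the living remain golden-brown and the dead become blue. The derivation takes this as its starting point and does not depend on the likely explanation, which is continued dye exclusion during brief staining.

Let the outflow contain L living and M dead recognizable symbionts per milliliter. Combining a volume v with a volume f of fixative dilutes both by a = (v + f)/v. Bringing an aliquot u to a volume w with stain dilutes them again by b = w/u.

An unstained count supplies only (L + M)/a. A coral shedding mostly dead cells could therefore look identical to one shedding mostly living cells. Staining splits the sum into a brown concentration B ≈ L/(ab) and a blue concentration T ≈ M/(ab). The assumed step is that every brown cell was truly alive. Fatally injured cells might also exclude dye, which makes L an estimate.

It follows that L ≈ abB, and the live fraction is B/(B + T). With flow Q in milliliters per hour and coral area A, live release per unit area per hour is abBQ/A.

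To obtain B and T, homogenize each tube for about five seconds with fumes contained, and keep the liquid that passes 120 µm and then 20 µm nylon mesh. Apply 0.16% trypan blue for five minutes. Perform eight hemocytometer counts in brightfield through a 20× objective, accepting round cells of about 6–12 µm with visible organelles and a conspicuous pyrenoid or accumulation body, checked at greater magnification. Run healthy and heat-killed controls that have shared the tubes' fixation and storage.

Hours without brown cells enter the average as zeros, and corals are the replicates. Proof of growth would call for unfixed outflow. Report abBQ/A as the estimated release rate of cells alive at fixation.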